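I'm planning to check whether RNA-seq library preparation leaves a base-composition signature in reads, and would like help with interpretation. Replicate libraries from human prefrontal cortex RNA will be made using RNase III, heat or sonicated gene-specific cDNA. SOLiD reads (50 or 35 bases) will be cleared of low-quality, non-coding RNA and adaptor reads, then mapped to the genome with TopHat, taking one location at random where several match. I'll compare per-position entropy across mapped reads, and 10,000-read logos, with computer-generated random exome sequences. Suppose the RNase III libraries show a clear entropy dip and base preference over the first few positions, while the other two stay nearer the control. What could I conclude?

An entropy dip at a fixed read position means that many fragments share bases at the same distance from their ends, as expected from selective cleavage or end capture.

Random placement of multiply mapped reads could assign some to the wrong locus. However, the alternative loci have nearly identical aligned sequences, so the choice barely changes the bases counted. It could hardly create a dip confined to the first few positions in only one preparation.

Adaptor ligation and early sequencing cycles can also introduce bias. To explain this result, they would have to affect RNase III libraries far more than the others. The heat libraries provide the useful check, assuming the same downstream ligation, and their flatter profile makes shared chemistry an unlikely main cause. The gene-specific cDNA offers weaker support because it samples fewer transcripts.

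The supported conclusion is that RNase III preparation leaves a base-composition signature at read starts, most likely through the enzyme's cleavage preferences, while heat and sonication give more nearly random starts by this measure. The logos identify the favoured bases, although they do not separate sequence recognition from structural preference or show how much expression estimates are affected.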